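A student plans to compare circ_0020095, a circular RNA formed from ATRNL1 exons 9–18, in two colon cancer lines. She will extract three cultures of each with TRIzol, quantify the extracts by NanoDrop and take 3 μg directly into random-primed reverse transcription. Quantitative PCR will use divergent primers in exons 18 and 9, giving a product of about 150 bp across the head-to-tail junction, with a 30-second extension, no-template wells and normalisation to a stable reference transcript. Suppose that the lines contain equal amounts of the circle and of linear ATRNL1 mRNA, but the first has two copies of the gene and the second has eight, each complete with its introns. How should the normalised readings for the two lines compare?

I'll start with what reaches the tube. TRIzol recovers circular and linear RNA, usually with a little genomic DNA, and with no DNase step that DNA will travel into the PCR. The second line could contribute about four times as much ATRNL1 DNA, so I need to know whether it can give a product.

Within an intact gene, the exon 18 primer points downstream and the exon 9 primer points upstream, away from each other. If the extra copies lie in tandem, primers in neighbouring copies do face each other, but they are separated by the rest of one large gene and the beginning of the next. That is at least tens of kilobases, whereas a 30-second extension covers roughly a kilobase or two at best. A false product would require a rearrangement or retrocopy placing exon 18 right beside exon 9, and complete, intron-containing copies supply neither.

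Next I follow the RNA. Random primers copy the circle without needing a poly(A) tail. Reverse transcriptase might travel around it more than once, or occasionally switch templates on linear mRNA and mimic the junction. With equal amounts of both RNAs, though, these effects should be alike in the two lines. Any DNA counted by the NanoDrop slightly reduces the true RNA input, which the reference transcript corrects, provided its assay is specific for cDNA.

I therefore expect essentially equal normalised readings, with a ratio near one. The fourfold difference in gene copies should not appear in the junction signal.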